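Why might two proteins that work together leave a gel filtration column separately? If opposite charges hold them together, even modest salt weakens the attraction while the column dilutes and parts them. They then appear never to have bound. More broadly, purification can undo a weak association without destroying either participant.

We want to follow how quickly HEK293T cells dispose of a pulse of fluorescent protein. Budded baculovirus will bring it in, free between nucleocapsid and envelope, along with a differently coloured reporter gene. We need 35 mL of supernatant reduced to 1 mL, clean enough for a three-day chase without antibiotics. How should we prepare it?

This job also requires loosely associated things to stay together through a clean-up that could separate them.

- The protein pair corresponds to the particle and its cargo.
- The weak attraction corresponds to the loose envelope.
- The column corresponds to a finishing filter, should we choose one.

Separation would leave a faint pulse that soon sinks into background, which could be misread as rapid disposal. Lowering salt helps the protein pair, but the damage here is probably mechanical, so the remedy differs.

Filtering concentrated baculovirus can remove much of its ability to deliver protein while hardly changing reporter titre. Stocks filtered while dilute are known to deliver well. Pass the clarified supernatant through 0.45 µm PVDF, pellet in sterile tubes at 80,000 × g for 90 minutes, and resuspend gently in 1 mL of ice-cold sterile PBS. Aliquot aseptically with no second filtration, and culture a sample for contamination. Approve any extra handling only after comparing cargo fluorescence in cells given treated and untreated stock at equal, non-saturating transducing units.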